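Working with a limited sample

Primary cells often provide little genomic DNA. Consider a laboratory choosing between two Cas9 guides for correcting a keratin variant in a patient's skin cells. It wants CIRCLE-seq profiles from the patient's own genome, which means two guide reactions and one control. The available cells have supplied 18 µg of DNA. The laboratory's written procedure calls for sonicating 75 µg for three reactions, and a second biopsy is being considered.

The fragmentation method should be reconsidered before the patient is recalled. The customary input assumes that about 1% of sonicated DNA ends up as circles. Enzymatic fragmentation can return several percent, whereas merely scaling down the sonication would leave too little for even one reaction.

Transfer the DNA to a buffer without EDTA, which inhibits fragmentation enzymes. Run a short digestion time course on expendable DNA from the same extraction method, and select the time giving a 300 bp average. Fragment 3.5–4 µg of the sample, then complete adapter ligation, exonuclease selection, adapter opening, circularization and removal of linear DNA. Quantify the product and apply two formulas.

Recovery = circle mass / input mass.

Required input = 250 ng × number of reactions / recovery.

In this example, 18 µg covers three reactions if recovery reaches about 4.2%. Further material is needed only below that value.

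The pilot matters because the yield advantage rests on limited evidence and will vary between laboratories. Whether the fragmentation method affects detection sensitivity has not been established.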